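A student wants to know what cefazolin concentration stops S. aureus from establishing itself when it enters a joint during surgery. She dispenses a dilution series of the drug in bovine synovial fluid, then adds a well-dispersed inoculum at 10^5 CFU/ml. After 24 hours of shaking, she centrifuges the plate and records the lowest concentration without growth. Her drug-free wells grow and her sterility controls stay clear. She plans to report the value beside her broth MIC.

Question 1. When does a synovial fluid assay need its dosing time matched to aggregate size?

Answer. It needs this when bacteria grow before treatment to represent an existing infection. Shaken S. aureus cultures at this density yield 5–30 µm aggregates in approximately six hours and visible clumps in approximately nine. Both occur in joints and may differ in susceptibility, so treatment experiments should cover both. Laboratories disagree on those times, and each should check them with a pilot.

Question 2. Does that concern apply to her plate?

Answer. It does not, because the cefazolin was already in the wells when the dispersed cells arrived. No aggregates had grown before exposure, so there was no size to choose. That order also fits her question, since surgical prophylaxis puts drug in place ahead of contamination. Waiting six or nine hours would turn it into a treatment experiment.

Question 3. What should she do next?

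Answer. She should run her usual replicates and report the value as planned, labelled as the MIC in synovial fluid dosed at inoculation. Dividing it by the broth MIC from a matched inoculum gives the fold change due to the fluid.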